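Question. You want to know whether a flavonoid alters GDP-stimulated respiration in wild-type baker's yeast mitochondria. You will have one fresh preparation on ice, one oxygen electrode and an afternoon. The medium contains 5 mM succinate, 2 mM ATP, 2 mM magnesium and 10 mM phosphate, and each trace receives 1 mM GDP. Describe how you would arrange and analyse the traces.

Model answer. Aliquots measured in succession count as replicates only if their place in the series makes little difference. Balancing the order handles gradual drift. However, when a system responds in one way once and in another way ever after, the exceptional reading must fall entirely within one group, whatever the order.

GDP stimulation in fresh yeast mitochondria can behave like this. Respiration rises about 2.3-fold in the first trace, but only about 1.25-fold in later aliquots, a level that holds for hours. The first increment is thus about five times the others. Averaged into three controls, it would make an inert flavonoid appear to inhibit by nearly 60%.

I would therefore begin with an untreated GDP trace, having decided beforehand to report it separately, and log every trace's time since isolation. Starting 15–30 minutes later, I would repeat vehicle traces until two consecutive responses agreed within the electrode's usual repeatability. Each response is the rate after GDP minus that trace's baseline. Only then would I interleave vehicle and flavonoid in balanced order, choosing the number of replicates from the plateau's scatter. I would average these traces alone, and finish with another vehicle trace to confirm that the plateau had held.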